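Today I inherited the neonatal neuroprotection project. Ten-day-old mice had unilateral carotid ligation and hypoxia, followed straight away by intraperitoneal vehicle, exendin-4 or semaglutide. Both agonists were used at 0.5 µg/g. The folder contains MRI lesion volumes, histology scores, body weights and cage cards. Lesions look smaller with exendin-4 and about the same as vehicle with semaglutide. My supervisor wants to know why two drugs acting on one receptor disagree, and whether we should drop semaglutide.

What I cannot find in this folder is blood glucose. I would hardly worry in adults, but injured pups on this much semaglutide can turn hypoglycaemic within half an hour and stay that way into the next day, while pups on exendin-4 do not. That could add enough damage to hide a benefit, and lesion size alone cannot tell me.

My priority is therefore a glucose series in all three groups, taken before the injection and then at 30 minutes, 2 hours and 24 hours. The pups must be injured, as healthy ones might falsely reassure me.

Meanwhile, I can count deaths from the cage cards. If dead pups were given the top histology score, I will show the results with and without them.

If readings drop, I will feed glucose at 2 mg/g and retest to decide on further feeds. I will also find each drug's dose separately. Semaglutide lasts a long time, so I will try single injections of 0.1, 0.25 and 0.5 µg/g, looking for smaller lesions with normal glucose and no extra deaths.

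Someone will suggest poor brain penetration. Both drugs can raise brain cAMP within about 30 minutes by this route, at least in uninjured pups, so I will check that marker, remembering that it is indirect. Injecting under the skin is no solution, since it acts more slowly and can still lower glucose.

The deciding experiment needs six arms: vehicle, 0.5 µg/g and my lower dose, each supplemented or unsupplemented. If glucose makes the original dose outperform supplemented vehicle, I have support for masking. I will log temperatures after the pups rejoin their mother, in case cooling flatters the drug.

I should tell my supervisor that the evidence is thin, comes from one strain and does not explain why the drugs differ. If glucose holds steady, I will turn to exposure, timing and power. For now, semaglutide stays.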